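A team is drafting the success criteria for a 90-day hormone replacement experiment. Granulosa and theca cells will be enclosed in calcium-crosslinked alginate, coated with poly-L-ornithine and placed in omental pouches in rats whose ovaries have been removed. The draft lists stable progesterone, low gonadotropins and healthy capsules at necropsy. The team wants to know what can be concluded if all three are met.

Each observation arises from something different. Progesterone reflects only part of steroid synthesis, gonadotropins respond to several feedback signals, and healthy explants demonstrate survival. None fixes the estradiol level, so all three can pass while estradiol wanes from about day 40-60. It follows that estradiol needs its own weekly measurement until day 90, particularly as calcium gels sustain it in some laboratories and not others. Luteinization should push progesterone upward, so an isolated estradiol fall makes the gel, possibly calcified, the first suspect. Test this against matched strontium-crosslinked capsules, a remedy with limited support so far.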